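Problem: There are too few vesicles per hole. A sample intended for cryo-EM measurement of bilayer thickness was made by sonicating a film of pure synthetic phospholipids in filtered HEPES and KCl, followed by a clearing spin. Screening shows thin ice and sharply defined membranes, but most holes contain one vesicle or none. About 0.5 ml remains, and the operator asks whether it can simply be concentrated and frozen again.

Yes, concentrate it and make new grids. Extra cleanup is needed when vesicles come from sonicated cells, because even a well-washed affinity eluate can give weak contrast, probably from residual protein, protease and small debris. In that case, run a sizing column and freeze its void peak. This sample contains only synthetic lipid and buffer, so it has no source of that background. The sharp membranes also point to a simple shortage of vesicles.

To correct it, reduce the volume to roughly 30 µl in a 100 kDa centrifugal filter, mixing gently between short spins. Glow-discharge holey carbon grids at 15 mA for 30 seconds. Apply 2.5 µl at 100% humidity, allow 5 seconds, blot for 2–5 seconds and plunge into liquid ethane.

Screen again before collecting. If vesicles gather on the carbon and avoid the holes, try grids covered with ultrathin continuous carbon. If they now overlap, dilute with the same buffer until neighbouring membranes are separate.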